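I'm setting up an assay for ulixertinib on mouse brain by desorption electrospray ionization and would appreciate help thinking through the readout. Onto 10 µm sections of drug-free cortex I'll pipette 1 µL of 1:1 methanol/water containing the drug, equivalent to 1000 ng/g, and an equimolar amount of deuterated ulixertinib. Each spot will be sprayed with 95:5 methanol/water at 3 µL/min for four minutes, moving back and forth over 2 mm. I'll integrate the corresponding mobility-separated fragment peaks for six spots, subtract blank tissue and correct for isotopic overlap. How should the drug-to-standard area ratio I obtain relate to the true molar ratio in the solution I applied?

The area ratio depends on whether anything treats the drug and its deuterated form differently. You are applying them in the same droplet, so they will spread, enter the tissue and dry together. They also have practically the same solubility, tissue binding and ionization efficiency, so suppression by brain lipids and salts will affect both alike.

Four minutes of spraying over the same 2 mm will deplete the spot, and both signals will probably decline. For that to shift the ratio, one form would have to be extracted or degraded faster than the other. Deuterium substitution makes far too little difference to extraction for that, and the usual carbon-bound labels do not exchange in methanol/water under these conditions. The two signals should decay in parallel, giving the same ratio whether you integrate over part or all of the acquisition, provided you use the same window for both.

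Corresponding fragments should form with very similar efficiency. Your blank subtraction and mobility separation address tissue background, while the overlap correction accounts for the substantial heavy isotope peaks from ulixertinib's two chlorines. Absolute areas may vary considerably among the six spots, but their ratios should be much tighter.

The corrected drug-to-standard area ratio should therefore match the molar ratio you applied, giving about 1.0 for your equimolar solution, with scatter of very roughly 5–15% between spots.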